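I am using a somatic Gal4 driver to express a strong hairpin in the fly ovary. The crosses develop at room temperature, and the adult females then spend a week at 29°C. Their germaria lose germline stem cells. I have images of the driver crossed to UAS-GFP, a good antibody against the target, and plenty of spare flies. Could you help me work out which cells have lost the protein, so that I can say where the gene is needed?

Your GFP images and your phenotype come from two different responses to Gal4. A cell looks green only when it accumulates enough GFP to see, whereas much weaker activity may supply enough hairpin to silence a gene. Protein lost in a precursor may also stay low in the adult. Tracing the green cells can therefore underestimate the knockdown.

1. Start with a prediction that allows for dark cells. If your driver is c587, expect strong loss in escort cells, loss in early follicle cells, and reduced or undetectable protein in cap cells, despite their lack of visible GFP. Expect cap cell reduction even with 18°C rearing and an adult shift. Germ cells should be spared, and the terminal filament presumably is, though that is unverified. Other drivers need their own maps.

2. Stain knockdown and control ovaries together after your exact phenotyping schedule. This is the decisive step. Score GFP-negative neighbors too, identifying cells independently of Gal4. PZ1444 labels cap and escort cells, which you can separate by shape and position.

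3. For each cell type, calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Compare like with like, since cap cells may start lower than escort cells. Germ cells can be a staining reference if they express the target, but cap cells should not be.

4. Repeat with independent hairpins, and stain some females before the shift, because normal morphology does not establish normal protein levels. Gal80ts can limit developmental knockdown but will not block weak adult activity after warming.

5. Assign the phenotype to all depleted populations together. Narrowing it down takes another driver or cell-specific rescue, also checked by staining.

The cap cell evidence is qualitative and covers few targets. A stable protein might persist there, so let your staining settle the map.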